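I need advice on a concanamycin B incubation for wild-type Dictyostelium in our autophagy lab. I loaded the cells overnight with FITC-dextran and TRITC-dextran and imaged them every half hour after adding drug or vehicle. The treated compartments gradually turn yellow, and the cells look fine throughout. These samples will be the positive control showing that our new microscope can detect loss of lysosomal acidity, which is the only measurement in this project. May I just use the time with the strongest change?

Plot the green-to-red ratio against time and take the point where it is highest, or first levels off, while the cells remain healthy. Your wild-type series is all you need.

Exposure has to be capped using an autophagy-null strain when extra GFP-Atg8 puncta are being interpreted as flux, because the drug can add puncta unrelated to autophagy. You are measuring only acidity. FITC brightens as the compartments are neutralized, TRITC changes little, and that response is just what your control should display.

To make the plot, outline compartments in the red channel, subtract background from each channel, and divide green intensity by red. Average within each cell, then across cells, and show the vehicle at matching times. Keep laser power and detector gain fixed, and check that the brightest treated compartments do not saturate the detector. Use fresh fields at each time, because FITC bleaches readily.

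Repeat the chosen incubation on independently loaded cultures to confirm that drug and vehicle separate clearly, and then adopt it as your standard control.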